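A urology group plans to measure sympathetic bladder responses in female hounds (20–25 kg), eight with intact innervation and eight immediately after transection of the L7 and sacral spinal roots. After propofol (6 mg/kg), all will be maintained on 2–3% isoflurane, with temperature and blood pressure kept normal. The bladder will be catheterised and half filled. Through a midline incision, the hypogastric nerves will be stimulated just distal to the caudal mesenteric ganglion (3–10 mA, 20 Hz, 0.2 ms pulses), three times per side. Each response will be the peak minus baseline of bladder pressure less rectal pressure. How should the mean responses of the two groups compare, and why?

Let's draw the pathway first. In the dog, sympathetic outflow to the bladder leaves the upper and middle lumbar cord, roughly L1–L4, and travels through the caudal mesenteric ganglion and hypogastric nerves. Cutting L7 and the sacral roots removes the parasympathetic and somatic connections but spares this route. We are also stimulating well outside the cord, so the impulses need only reach the pelvic plexus and bladder.

Now suppose we got a misleading comparison despite normal temperature, blood pressure and filling. Could isoflurane be responsible? It suppresses evoked potentials mainly by acting on cortical and spinal synapses, which our efferent volley bypasses. At 2–3%, it may somewhat depress ganglionic transmission and smooth muscle contraction, but peripheral axons still conduct, and both groups receive the same anaesthetic. It would have to nearly abolish the response, or act differently after root section, to change our comparison. Modest damping in both groups is much more likely.

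The other step we can't see is the volley travelling towards the cord. In intact animals, hypogastric afferents could recruit a reflex through the sacral roots, adding a component that the transected animals lack. Ongoing sacral activity might likewise alter bladder tone. But this depth of isoflurane strongly suppresses micturition reflexes, and the bladder is only half full, so we expect little sacral contribution in either group. Subtracting baseline also removes a simple offset in resting pressure.

We should therefore expect about the same mean response in both groups, probably a modest pressure rise of roughly a few to ten cmH2O, since sympathetic stimulation contracts the bladder base and neck while tending to relax the body. The stimulated pathway remains intact, and measurement immediately after transection leaves no time for degeneration, sprouting or denervation supersensitivity to change it.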